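Printed gene-delivery arrays are meant to give each small island of cells a single construct. Rinsing around the time of seeding seems to increase contamination between islands, possibly by sweeping vector or barely attached cells sideways. The evidence is thin, but the general warning is useful: careful placement counts for little if the next addition of liquid can undo it.

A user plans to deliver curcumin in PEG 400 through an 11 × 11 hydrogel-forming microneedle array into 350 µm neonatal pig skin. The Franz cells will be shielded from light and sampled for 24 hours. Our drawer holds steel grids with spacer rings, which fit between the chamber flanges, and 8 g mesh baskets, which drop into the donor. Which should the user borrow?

We recommend thinking about the moment of filling. The freshly inserted array corresponds to the freshly settled cells, and the donor solution to the rinse. Beneath a loose basket, needles can come out before skin water has swollen them. They barely swell in PEG 400, so that replicate delivers nothing and curcumin looks less deliverable than it is.

A rinse can be omitted, whereas your reservoir cannot, so take the grids. Set a 0.5 mm spacer around the array to give it swelling room, press the needles in for 30 seconds, and lay the grid on top. Clamp it between the chambers before adding about 1 mL of formulation. When you dismantle each cell, confirm that the needles are swollen and still in the skin.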